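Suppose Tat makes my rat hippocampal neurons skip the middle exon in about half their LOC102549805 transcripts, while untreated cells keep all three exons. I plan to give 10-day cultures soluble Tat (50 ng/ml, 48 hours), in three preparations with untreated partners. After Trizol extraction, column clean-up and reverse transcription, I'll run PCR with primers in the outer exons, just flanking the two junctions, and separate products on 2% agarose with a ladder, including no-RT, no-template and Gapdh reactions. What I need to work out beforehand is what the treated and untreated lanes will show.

If we draw the three exons with a primer in each outer one, we get two possible products, differing by exactly the length of the middle exon.

Could an unrelated sequence imitate the skipped form? It would have to bind both primers, give the predicted size and appear only after Tat in all three preparations. That is unlikely with primers checked against the rat transcriptome, and the no-RT and no-template lanes cover genomic DNA and contamination.

We should also check the shorter product's length. Primers pressed right against the junctions would give only about 40 to 50 bp, which is faint and close to primer dimer. Leaving enough flanking sequence for roughly 100 bp or more avoids that.

So we expect one full-length band in untreated lanes, and two bands in treated lanes: a weaker full-length band and a new one, shorter by the middle exon. They need not be equally bright, since short products amplify more readily but bind less stain per molecule. Gapdh should be similar across samples, and the negative controls should lack both products. Sequencing the lower band will confirm that exon 1 joins exon 3.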